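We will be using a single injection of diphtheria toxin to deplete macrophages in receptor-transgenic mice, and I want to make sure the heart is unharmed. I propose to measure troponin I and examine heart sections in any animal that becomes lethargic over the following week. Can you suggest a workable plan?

Bleed on a schedule, including mice that look healthy. With a different agent, anthrax lethal toxin, troponin rises early in some mice and can normalize before illness despite heart damage, though not all labs see that drop. Your system might peak early or late, and clean routine sections would not settle the matter.

Pilot collections at 24, 48 and 72 h, ideally with 6–8 h too, and at any onset of lethargy. Compare with identically bled vehicle controls, then build your screen around whichever times show a rise.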